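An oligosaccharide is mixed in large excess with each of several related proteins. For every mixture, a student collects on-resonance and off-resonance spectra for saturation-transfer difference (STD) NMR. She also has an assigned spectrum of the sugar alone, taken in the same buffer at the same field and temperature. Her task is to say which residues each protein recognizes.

STD is measurable only on visible signals, and binding can broaden a contact proton beyond detection, even with abundant free ligand.

**What comes before any calculation?** Compare every signal's width and height in each unfiltered off-resonance spectrum with the free sugar's.

**What if one protein alone severely broadens one residue?** That residue probably participates in binding. Its STD is unmeasurable, and calling it zero would shift the epitope toward surviving signals.

**How should that protein be reported?** Omit percentages. Mark broadened protons and protons with clear STD separately, and interpret both as probable contacts.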